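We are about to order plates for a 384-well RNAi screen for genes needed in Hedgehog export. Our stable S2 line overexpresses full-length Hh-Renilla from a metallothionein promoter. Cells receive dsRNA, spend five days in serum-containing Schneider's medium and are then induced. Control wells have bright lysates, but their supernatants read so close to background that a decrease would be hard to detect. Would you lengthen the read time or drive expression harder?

Try feeding the cells cholesterol first. They cannot make it, and Hedgehog needs it to cleave into its mature form. Serum alone may leave your reporter largely as precursor in the endoplasmic reticulum. Longer reads will not fix that, and stronger expression may just add precursor.

Pilot water-dispersible cholesterol at 0, 0.5×, 1× and 2×, where 1× is 4 µL of 250× stock per mL. Start after dsRNA uptake, continue through the five days, and include it during a 36-hour induction with 100 µM copper sulfate. Run HhN and carrier-only controls alongside.

Pool wells for a signalling-domain blot and calculate f = processed/(processed + precursor) from the bands near 56 and 80 kDa. Also calculate R = medium activity/lysate activity. Relieving a shortage should raise both for full-length Hh without raising HhN secretion.

Screen at the lowest well-tolerated dose where f plateaus, keeping it in every well and medium change. Blot your hits too, since a knockdown that impairs cleavage can resemble an export defect.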